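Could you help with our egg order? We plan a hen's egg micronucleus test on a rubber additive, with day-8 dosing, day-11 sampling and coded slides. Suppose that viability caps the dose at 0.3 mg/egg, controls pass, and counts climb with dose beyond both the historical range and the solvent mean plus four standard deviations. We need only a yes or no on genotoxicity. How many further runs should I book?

Scorer bias would be the usual worry, but coding the slides deals with it. More striking is how early toxicity ends the series. That can conceal an effect, if the organisms die before receiving enough to show it. In this assay, strong day-8 toxicity below 1 mg/egg without increased micronuclei calls for a single day-9 dose, which can be higher, with sampling still on day 11.

Your supposed result, however, already contains the increase. The ceiling may well hide a larger response, but a larger response would give the same answer: yes.

Book no further runs for that outcome. Analyse six viable eggs per group as usual, transforming each count x to √x + √(x+1) before averaging, and report the additive as positive on the day-8 schedule.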